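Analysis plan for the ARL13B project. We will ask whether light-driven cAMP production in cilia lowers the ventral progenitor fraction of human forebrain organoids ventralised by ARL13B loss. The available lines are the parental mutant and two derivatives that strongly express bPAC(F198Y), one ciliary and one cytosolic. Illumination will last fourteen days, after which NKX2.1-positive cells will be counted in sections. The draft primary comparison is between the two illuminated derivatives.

We will replace the draft comparison with each construct's response to light. In human forebrain organoids ventralised by GPR161 loss, strongly expressed bPAC lit for long periods reduces ventral progenitors even from the cytosol. Rescue by either construct is not established for ARL13B loss, but we cannot assume the cytosolic line is inert. If both work, comparing them could make an effective ciliary enzyme look useless.

Each derivative will be split into lit and dark cultures. Its response will be the dark NKX2.1-positive fraction minus the lit fraction, reported with an uncertainty interval.

The parental mutant will be lit beside the cytosolic line at the same dose for all fourteen days. A lower ventral fraction in the cytosolic line will mean that it is not an inert control.

A decrease with ciliary bPAC will be reported as showing that this construct is sufficient, without a claim that the cAMP must originate in cilia. Unless compartment specificity is demonstrated at our dose and duration, the cytosolic line will be analysed as a treatment arm.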